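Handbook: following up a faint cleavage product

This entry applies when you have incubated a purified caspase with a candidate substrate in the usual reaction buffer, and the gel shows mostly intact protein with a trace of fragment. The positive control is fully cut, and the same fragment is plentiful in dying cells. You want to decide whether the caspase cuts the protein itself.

1. Repeat at pH 7.4, 7.0 and 6.5 before adding enzyme, because dying cells can acidify. Caspase-8 cuts gasdermin E weakly in standard buffer but markedly better at 6.5.
2. Include enzyme-free tubes at each pH to expose contaminating proteases.
3. Measure intracellular pH under your stimulus, since it determines which result applies.
4. Deplete candidate proteases separately. Caspase-8 shares the Asp270 site with caspase-3 and appears to bypass it in acidified cells.
5. Report the pH tested. Evidence for this example is limited, and other pairs need their own check.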